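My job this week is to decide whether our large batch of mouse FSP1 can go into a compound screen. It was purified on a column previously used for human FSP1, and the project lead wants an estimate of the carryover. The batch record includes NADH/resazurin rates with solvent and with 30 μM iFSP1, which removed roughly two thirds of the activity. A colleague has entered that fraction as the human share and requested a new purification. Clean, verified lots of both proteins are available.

The 30 μM dose catches my eye, because it is more than twice the IC50 of purified mouse FSP1 in this assay. That IC50 is about 13 μM, compared with 0.33 μM for human. Treating all the lost activity as human assumes that the specificity seen in cells carries over to isolated protein. In fact, perfectly clean mouse enzyme should lose around 70%, so this record is no reason to discard the batch.

To estimate carryover, I need to know how each pure enzyme responds. The IC50s I am quoting have only one laboratory behind them, and our constructs could differ.

First, I will titrate both clean lots over 0.01–100 μM, within solubility, at the substrate concentrations used for the batch. After blank subtraction and normalization to solvent, I will fit remaining activity to 1/[1 + ([I]/IC50)^h], with h as a fitted slope.

Next, I will choose the geometric mean of the two IC50s. It should lie near 2 μM, where I anticipate fractions remaining of about 0.86 for mouse and 0.14 for human.

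Then I will measure the batch beside both references at that dose in independent runs. Calling the fractions remaining B for the batch, M for mouse and H for human, I can calculate the human share of activity as (M − B)/(M − H). This assumes that the rates add, which I will check with deliberate mixtures. It equals the share of protein only if the specific activities match.

Finally, I will compare the estimate with the scatter of the clean mouse reference and with the carryover the screen can tolerate. If the batch falls inside the mouse range, I will report no carryover detected, stating the smallest admixture I could distinguish. An ambiguous answer, or a need to exclude trace contamination, calls for mass spectrometry before I decide.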